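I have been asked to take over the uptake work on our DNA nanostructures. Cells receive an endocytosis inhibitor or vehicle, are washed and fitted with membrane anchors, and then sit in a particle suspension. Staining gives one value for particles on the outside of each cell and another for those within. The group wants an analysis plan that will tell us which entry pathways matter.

My first instinct is that a blocked cell should hold more particles outside. But that requires attachment to survive the pretreatment, and even synthetic anchors don't guarantee it. With the suspension still supplying particles, the two pools needn't add to a constant either. I should expect both to shrink, without guessing how far the surface pool will go.

So I need two numbers per drug, from background-subtracted signals per cell. S is treated surface divided by vehicle surface, and I is the same ratio for the interior. An I far below S suggests impaired entry, whereas matching declines could simply mean poorer attachment.

Because uptake isn't proportional to binding, I'll also run a particle dilution series with vehicle and ask whether inhibited cells take in less than controls with equal surface signal. Buffer and treatment order stay fixed, and doses must leave cells healthy.

This expectation rests on one cell type and particle shape. I'll check binding at 4 °C and try a second anchor chemistry before I name any pathway.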